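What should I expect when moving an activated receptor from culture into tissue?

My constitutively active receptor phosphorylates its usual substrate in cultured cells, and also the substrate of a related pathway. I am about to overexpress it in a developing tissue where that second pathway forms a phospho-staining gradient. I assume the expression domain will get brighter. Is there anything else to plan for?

Plan for it to get darker as well. You will see whatever endogenous signal survives plus whatever your receptor makes, and each needs its own prediction.

For the first, list the partners both receptors require. Flooding cells with one receptor can leave the other short of a co-receptor, a cost that is invisible in quiet cultures. For the second, ask whether the usual substrate is abundant enough to crowd out the one you stain. If both conditions hold, expect a net decrease.

Mark the expression domain, then inspect the gradient's peak for dimming and its tail for brightening. Use tissue outside the domain as your staining control and knockdown of the resident receptor as your benchmark for loss.

The key follow-up is to supply more co-receptor, both with and without your construct. Signal that returns or overshoots with the combination favors sequestration. That mechanism rests on indirect evidence, however, and the co-receptor may just make your construct more effective. Examine loss-of-function mutants before proposing that your receptor normally inhibits the other pathway.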